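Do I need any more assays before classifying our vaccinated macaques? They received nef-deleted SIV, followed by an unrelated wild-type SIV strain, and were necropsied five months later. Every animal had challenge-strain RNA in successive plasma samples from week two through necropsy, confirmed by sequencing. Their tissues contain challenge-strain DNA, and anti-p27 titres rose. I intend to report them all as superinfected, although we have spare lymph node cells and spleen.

Most people would classify them from strain-specific PCR and the antibody boost, and that is right here. Extra work matters when animals are PCR-negative months after challenge, since a contained infection may have gone unseen. Then you would test node T cells with Nef peptides absent from the vaccine and stain tissue for wild-type Nef, keeping trace-only animals distinct from overt cases and complete negatives.

All your animals had confirmed, sustained challenge viraemia, which leaves no hidden infection to uncover. Report overt superinfection as planned and save the spare samples.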